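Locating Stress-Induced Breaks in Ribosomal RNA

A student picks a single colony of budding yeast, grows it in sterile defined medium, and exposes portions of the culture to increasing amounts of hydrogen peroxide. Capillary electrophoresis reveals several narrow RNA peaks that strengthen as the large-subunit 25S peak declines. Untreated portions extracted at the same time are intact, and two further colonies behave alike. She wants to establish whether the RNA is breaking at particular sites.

The first consideration is the source of the RNA. In drug-treated mammalian cultures, a handful of narrow peaks calls for a Mycoplasma test, because infection can substitute discrete fragments for the diffuse ones typical of clean cells. This student, however, is growing colony-purified yeast in defined medium. The mycoplasmas that trouble tissue culture depend on animal cells or rich media supplying sterols and other nutrients, so that explanation does not apply.

She should therefore treat the peaks as candidate products of site-specific breakage and map them in the usual way. Northern blots with probes for each end of 25S rRNA will show which fragments derive from that molecule and which end they retain. Their lengths give approximate break positions. Primer extension from just downstream of each position, run beside a sequencing ladder, then locates the new ends. Untreated RNA must be included, since folding and modified bases can also stop reverse transcriptase.

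Ends that recur and increase with dose support preferred break sites. Whether an enzyme or direct chemical damage creates them requires separate experiments.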